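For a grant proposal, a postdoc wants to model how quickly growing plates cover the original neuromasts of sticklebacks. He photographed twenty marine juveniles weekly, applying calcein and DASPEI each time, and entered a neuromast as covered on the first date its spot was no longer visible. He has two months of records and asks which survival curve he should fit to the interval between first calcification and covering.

No choice of curve can settle whether these disappearances are real. A plate's original neuromast does normally pass out of view, but repeated DASPEI is also reported to make labelling unreliable in sticklebacks. Both give a missing spot. Because plate growth and dye exposure increased together, his records cannot separate them, and the fitted interval could be too short. A good opening session would offer no protection.

He needs neuromast observations from fish meeting DASPEI for the first time.

First, he should divide a new clutch, perhaps into ten fish for plate histories and forty for single observations. The ten live separately from a week after hatching and receive only calcein, at 0.2% for 10 minutes weekly, with two washes before imaging under light anaesthesia. This can continue for roughly two months.

Next, he should sample five of the others each week, adjusting the dates against those histories to run from 6–7 mm hatchlings to complete armour. Each receives calcein, followed after a day or two by 15 minutes in 0.025% DASPEI. It is then rinsed, imaged and retired. He should test his FITC and Texas Red filters with the pair beforehand.

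He should then record lengths and sort the fish by plate number, since they start plating at different sizes. In each segment, even a calcified sliver counts as a plate. Neuromasts are scored as absent, midline only, or off the midline, judged from the plate ridge or neighbouring organs.

Finally, he can tabulate these patterns against plate presence and model the proportion of original neuromasts still visible at each stage. The calcein histories convert stages into approximate times. This gives a population estimate, without proving that plates cause the disappearance.

Support for the warning is anecdotal, and laboratories disagree. He can test it by carrying extra fish through his full original schedule and comparing them at each session with equally developed siblings never previously given DASPEI.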